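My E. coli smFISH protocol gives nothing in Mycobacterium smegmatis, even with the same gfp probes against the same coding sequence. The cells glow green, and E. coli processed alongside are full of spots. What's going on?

Your probes almost certainly aren't getting through the cell wall. Ethanol is enough to permeabilize fixed E. coli, but mycobacteria have a capsule and mycolic acid layer over arabinogalactan and peptidoglycan. Your E. coli control shows that the probes and buffers work.

I'd fix mid-log cells, grown with 0.05% Tween 80 to limit clumping, in 3.7% formaldehyde for 30 minutes and leave them in 70% ethanol overnight. Wash, then try lysozyme at 1, 5 and 10 mg/ml in RNase-free TE for 30 minutes at 37°C, alongside an undigested sample. Choose the mildest treatment that gives spots, since overdigested cells leak RNA. If none works, extend to an hour and add five minutes in 0.1% Triton X-100, or follow the lysozyme with achromopeptidase at about 60 U/ml for 15 to 30 minutes.

Run a labeled EUB338 probe on the same series. Dark or patchy cells point to poor access, but rRNA is so abundant that even bright cells may admit too little probe for mRNA.

You may also have little mRNA left at fixation. GFP lasts for hours and its message for minutes, so green cells needn't be transcribing. Harvest at an OD600 of about 0.4 to 0.6, during induction if applicable, and add fixative directly to the culture before spinning. RT-qPCR with a no-RT control will tell you whether the message is there.

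If it is but spots remain scarce, open the outer layers, which shield the peptidoglycan from lysozyme. With RNase inhibitor present, work inward: amylase plus pullulanase for the capsule, SDS, proteinase K, achromopeptidase, brief HCl, then recombinant trehalose dimycolate hydrolase plus lysin B for the mycolates. Finish with lysozyme, then heat retrieval. This sequence is for M. tuberculosis in tissue sections and may not work everywhere, so compare spot counts against lysozyme alone in your cells. For faint spots, try a far-red dye or HCR amplification.

Include a strain without gfp when you optimize, because mycobacterial autofluorescence and probe stuck to the envelope can both pass for spots.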